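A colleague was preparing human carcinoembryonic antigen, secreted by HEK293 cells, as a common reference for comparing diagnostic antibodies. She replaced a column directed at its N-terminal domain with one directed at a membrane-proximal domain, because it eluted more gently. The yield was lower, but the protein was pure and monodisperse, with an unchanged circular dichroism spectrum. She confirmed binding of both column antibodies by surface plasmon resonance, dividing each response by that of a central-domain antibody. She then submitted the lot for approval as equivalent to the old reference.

These checks do not yet establish equivalence. Carcinoembryonic antigen is roughly half carbohydrate, and its molecules differ in the glycans they carry. An antibody that prefers some of them brings along their glycans on every domain. The central epitope may thus have changed although neither column touches it, and using it as the denominator makes that change impossible to isolate. A normal folding spectrum cannot settle the matter.

Such distant shifts can occur with HIV-1 Env, where apex purification may reduce CD4-site binding. The evidence is narrow and the link to glycans is correlative, so their presence and size in this protein must be measured.

She should first assay the flow-through and reapply it to fresh resin. Antigen that still fails to bind would point to selection as the cause of the lower yield.

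The essential experiment is then to divide one supernatant between both columns and a less selective route, such as a broadly reactive polyclonal resin with high recovery. After identical size exclusion, she should load equal amounts on the sensor, using a capture reagent that binds all three preparations well. She should test every major epitope group, treating the central-domain antibody as another unknown.

Binding levels and dissociation rates need separate comparisons, because a preparation can offer fewer sites that hold antibody just as tightly. Fab titrations will give sites per molecule as (maximum Fab response / captured antigen response) × (antigen mass / Fab mass), with carbohydrate included in the antigen mass. Any discrepancy should be compared with site-resolved glycan mass spectrometry, since pooled glycans can obscure local differences.

Finally, she should choose the route that retains the epitopes the diagnostic antibodies need. For a general reference, that may be the least selective one. The old lot could also prove unrepresentative.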